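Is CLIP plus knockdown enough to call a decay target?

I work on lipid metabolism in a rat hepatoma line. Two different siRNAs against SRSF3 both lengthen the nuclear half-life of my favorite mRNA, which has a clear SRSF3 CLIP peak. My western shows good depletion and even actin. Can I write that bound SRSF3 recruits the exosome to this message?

Best answer: A longer half-life after knockdown can arise in two ways. The message may have lost a bound protein that recruits the exosome, or the cell may have lost part of its degradation apparatus. SRSF3 depletion can cause the latter: in HeLa, it brings down RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Both of your siRNAs would share that consequence, and a CLIP peak only establishes binding.

Don't assume rat cells behave like HeLa. Rerun your control and knockdown lysates with antibodies to those three proteins, SRSF3, RRP40 and actin. Include full, half and quarter loads of control so you can estimate partial losses. Then assay a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA, using RRP40 depletion to show that it responds.

If neither the machinery nor that substrate changes, this explanation becomes unlikely. Otherwise, or until you have looked, write that "SRSF3 promotes turnover, either directly or by maintaining NEXT." Mutating the bound site in cells with normal SRSF3 would test a direct role more cleanly.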